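A worm biologist who sees a fainter protein band in a mutant naturally assumes that there is less protein. But without detergent, the spin that clears debris also removes membranes. A protein that has merely moved onto them goes out with the pellet and looks depleted.

Retinal anatomists face a related trap. Dissection trims away the edge of the retina, where cells are sparse, so the surviving tissue gives too high a density however carefully it is counted. In both cases, the discarded part differs from the part measured.

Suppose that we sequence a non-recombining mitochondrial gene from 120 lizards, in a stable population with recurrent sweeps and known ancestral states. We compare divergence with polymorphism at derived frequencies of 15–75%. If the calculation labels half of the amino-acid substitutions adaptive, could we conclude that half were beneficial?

The frequency window is another trim, and what it leaves must speak for the whole. Variants above 75% are our pellet or retinal edge. Without recombination, sweeps carry weakly harmful mutations through those frequencies to fixation. Dropping them understates the non-adaptive share, so adaptation, obtained by subtraction, tends to come out too high. Half could be an overstatement.

Unlike a pellet, these variants shouldn't always be restored. Compare the ratio of amino-acid to silent variants below 15% with that at 15–75%. A clear drop, given sweeps, suggests hitchhiking, so include everything unfixed from 15% upward. No drop, with a high-frequency amino-acid surplus, suggests competing beneficial mutations, so keep 15–75%. A strong high-frequency rise more than matched by silent variants suggests background selection, where both windows can badly underestimate. Report both, with their counts.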